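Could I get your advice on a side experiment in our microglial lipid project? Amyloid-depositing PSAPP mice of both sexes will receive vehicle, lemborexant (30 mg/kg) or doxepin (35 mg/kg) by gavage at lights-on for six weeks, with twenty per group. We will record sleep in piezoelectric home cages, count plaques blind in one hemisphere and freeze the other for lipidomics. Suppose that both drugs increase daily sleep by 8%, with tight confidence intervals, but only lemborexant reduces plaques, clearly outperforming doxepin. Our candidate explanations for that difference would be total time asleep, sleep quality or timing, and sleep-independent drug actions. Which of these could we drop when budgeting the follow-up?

The tempting argument is that equal sleep gains with unequal plaque outcomes eliminate total sleep time. That logic holds for the difference between the drugs, even if extra sleep remains necessary for lemborexant to work. So we need to ask whether both halves of the comparison would be secure.

The plaque half looks sound. We have blind counts, twenty animals per group and a direct difference between treatments. Vehicle gavage covers handling, and sex should not manufacture an effect in comparably composed groups. Tight intervals also make it unlikely that noise hides a large difference in recorded sleep.

But recorded sleep here means a pattern of stillness and regular breathing sensed through the cage floor. That is a good proxy in untreated mice, whereas we are comparing an orexin antagonist with a substantial dose of a tricyclic that blocks histamine, muscarinic and adrenergic receptors. A mouse lying awake but sedated on doxepin could be scored as asleep. On a baseline of roughly eleven hours, 8% is about fifty minutes, so misreading just half an hour a day would account for most of its gain. Tight intervals cannot protect us from a bias shared by the whole group, and the vehicle animals would not reveal it. Lemborexant could therefore be producing more real sleep despite identical totals.

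The other candidates survive too. Daily totals conceal timing, the cages cannot reliably establish sleep depth, and lipid changes could follow from altered sleep, direct drug action or simply fewer plaques.

We should drop none of the three yet. Budget for EEG/EMG alongside piezo recording in a subset of each arm on the same dosing schedule, which measures true duration and sleep quality together. Scoring sedation as sleep is only a risk, but I am fairly confident it could be large enough to undermine an 8% match.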